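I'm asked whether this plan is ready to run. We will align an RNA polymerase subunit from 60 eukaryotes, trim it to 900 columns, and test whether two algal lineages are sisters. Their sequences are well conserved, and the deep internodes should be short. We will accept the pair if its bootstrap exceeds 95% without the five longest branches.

Everything hangs on one score, and our candidates differ from their competitors in something besides the property being scored. If that difference feeds the number, they win unearned credit. Silencing RNAs can look stronger just because their targets sit nearer a reporter's fluorescent gene, though the reason is unsettled.

Here the advantage would be conservation. Faster lineages attract each other, which can probably strand slow ones together on ancestral residues alone. I could announce well-supported sisters that are merely the least changed, and deleting five extremes would leave the moderately fast lineages at work.

The plan needs a ranking independent of our tree. I'll count unique substitutions at nearly invariant columns, and see where parsimony places 100 random sequences, added singly. I'll remove groups drawing 5% or more and repeat, for roughly four rounds. If the algae stay lowest on both measures, I'll say we can't distinguish their pairing from artifact, whatever the bootstrap.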